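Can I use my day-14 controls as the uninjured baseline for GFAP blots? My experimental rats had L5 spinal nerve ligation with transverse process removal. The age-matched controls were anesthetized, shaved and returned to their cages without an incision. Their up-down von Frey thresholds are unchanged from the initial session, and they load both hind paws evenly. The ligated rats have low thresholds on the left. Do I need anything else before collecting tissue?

You can go ahead with those controls.

Extra testing matters when controls have undergone sham surgery, especially nerve exposure with bone removal. Two weeks later, such rats can have ordinary thresholds and stance while still overreacting to painful forces on the operated side. You would then grade response intensity well above threshold and compare the change in area under that curve with the change in naive rats. Findings differ among laboratories, so anyone using operated shams should check their own animals that way.

Your controls were never cut. They have no surgical injury to recover from and are already the unoperated reference that such a check would need.

Report thresholds and weight bearing separately, compare the groups as planned, and collect the same spinal segments and side from each. Process the samples together, with the analyst blinded to group. Describe the comparison as ligated versus unoperated, since any GFAP difference reflects the entire operation, including the exposure as well as the ligature.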